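To find mutants that resist an antibiotic, microbiologists spread bacteria around a spot of drug and look for colonies in the cleared zone. Two days usually suffices. Under sulfonamides, however, resistant E. coli grow so slowly that the zone can still be empty then, and plates are kept for a week.

Physiologists test whether a neuron needs a particular current by blocking it. In thick, cool spinal slices, the blocker ZD7288 can take over an hour, probably partly because it penetrates slowly. After the brief exposure used for thin slices, susceptible neurons look resistant. Both methods mistake an unfinished response for an absent one.

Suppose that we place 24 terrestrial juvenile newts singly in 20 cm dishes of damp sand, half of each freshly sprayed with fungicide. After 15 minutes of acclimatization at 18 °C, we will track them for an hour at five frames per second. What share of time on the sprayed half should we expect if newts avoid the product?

Here too, a fixed stopping time may arrive before the response. The hour corresponds to the two-day incubation or brief drug exposure, and an even split to the empty zone or still-firing neuron. Newts that sit still, or have yet to choose a resting place, would look indifferent.

The answer could therefore be about 50%. Juvenile toads can give that result for products they clearly avoid over a day. For newts this remains a suspicion, so proceed as follows.

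1. Treat any one-hour null as inconclusive. Its confidence interval does not limit later avoidance.
2. Record for about 24 hours, using infrared light after dark.
3. Score one position every 15 minutes, omitting a 2.5 cm boundary strip. Duration matters far more than frame rate.
4. Confirm that animals visited both halves, plot hourly and cumulative occupancy, and extend the test if the estimate is still drifting.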